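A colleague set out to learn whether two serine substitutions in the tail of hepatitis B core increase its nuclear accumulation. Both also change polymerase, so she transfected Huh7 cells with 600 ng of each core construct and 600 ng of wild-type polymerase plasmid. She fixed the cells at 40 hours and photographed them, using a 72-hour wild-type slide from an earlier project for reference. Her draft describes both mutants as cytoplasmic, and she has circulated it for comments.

The conclusion is premature, chiefly because half of the DNA was polymerase plasmid. Abundant polymerase tends to retain core in the cytoplasm, so a mutant with a real nuclear preference could give these pictures. Recruitment into packaging complexes might explain the effect, although that is untested.

First, she should repeat the transfection at a polymerase-to-core mass ratio below 1:5. With total DNA T and ratio r, the polymerase amount is T × r/(1 + r). Her 1,200 ng therefore allows less than 200 ng, and 150 ng with 1,050 ng of core plasmid suits all three constructs.

Second, she should test that dose, since the limit reflects experience with a single construct and is no sharp threshold. She can pair 1,050 ng of a known nuclear mutant with 0, 36, 75 and 150 ng polymerase, balanced with empty vector. A downward trend in nuclear staining would argue for the smaller amounts.

Third, the old reference slide must go. Wild-type core can be substantially nuclear during the first two days or at low doses, and labs differ in what they see. She needs a fresh baseline over several doses and times, followed by comparisons using identical dose, harvest time and antibody. A Western blot should show that the proteins express comparably.

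Fourth, each mutant should be examined alone, with the reduced polymerase dose and with a core-deficient helper if one is available. Nuclear signal will probably be highest alone. Agreement in direction matters more than equal percentages.

Fifth, photographs should give way to counts. She should sort around 500 core-positive cells per coded sample into mainly nuclear, mainly cytoplasmic and mixed, in three independent experiments.

Finally, she should check any shift by blotting cell fractions, allowing for their possibly lower sensitivity. The description "cytoplasmic" can stay only if it survives leaving the polymerase out.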